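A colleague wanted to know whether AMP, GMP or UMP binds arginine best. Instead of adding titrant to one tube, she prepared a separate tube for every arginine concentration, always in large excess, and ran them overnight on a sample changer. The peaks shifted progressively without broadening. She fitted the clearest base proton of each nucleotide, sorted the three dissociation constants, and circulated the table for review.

Rebuild the ranking from a shared Kd for each nucleotide, after checking its protons individually. Separate tubes leave the ranking just as sensitive to probe choice, and the clearest peak may move too little, or too linearly, to define Kd.

Fit all resolved, nonexchanging base and ribose signals to δ = δ₀ + Δδmax·L/(Kd + L), with L the arginine concentration. Then look at the signals that move far and approach a plateau. If these agree, refit all the nucleotide's curves simultaneously, sharing only Kd, so that the strong responses carry most weight. Add the range of single-proton values to the table. If they conflict beyond their bootstrap uncertainty, give separate apparent constants and examine tube-to-tube pH, metal contamination and referencing. Leave out of the ranking any nucleotide whose curves are all straight.

Next, remove one proton at a time and sort again. Label any pair that swaps as probe-dependent, identifying the signal involved. Shared fitting is unproven for amino acid–nucleotide pairs, so an order that matters needs an independent measurement.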